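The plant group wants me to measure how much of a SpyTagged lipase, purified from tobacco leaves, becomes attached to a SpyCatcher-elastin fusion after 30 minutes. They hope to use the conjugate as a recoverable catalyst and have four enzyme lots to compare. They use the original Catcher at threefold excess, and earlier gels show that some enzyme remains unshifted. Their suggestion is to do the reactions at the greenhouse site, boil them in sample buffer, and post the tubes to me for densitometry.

I should have them send the two proteins separately, so that I can do the reactions here and load the gel directly after boiling. Otherwise leftover lipase and SpyCatcher will spend days together in the post. Denaturation may be only a temporary stop, possibly because some Catcher regains its fold, and any bond made in transit would be counted in my 30-minute figure. Heating again on arrival wouldn't remove it.

My bench plan has four steps.

1. I'll get the gel into the tank beforehand, with lanes reserved for an equally loaded, unreacted sample of each lot.
2. I'll schedule the four reactions to reach 30 minutes together. Replicates on other days will get their own gels, with the same references.
3. When time is up, I'll add SDS buffer, give the tubes five minutes at 95 °C, and run them right away.
4. I'll take the attached fraction as 1 − U/U0, where U is the unshifted lipase signal after reaction and U0 is the signal from its unreacted sample.

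If they insist on reacting on site, I could try a large excess of free SpyTag peptide before the boil, with storage at −80 °C and frozen shipping. That is only a reasoned precaution. I would first run part of an unfinished reaction fresh and put the remainder through the longest expected storage, journey and thaw. Alongside it, I'd mix separately denatured lipase and Catcher at the normal concentrations and run that before and after identical handling. I'd approve shipping only if the reaction values matched within replicate scatter and the mixture gave essentially no conjugate.

The effect isn't well characterized, so I can't predict its size or subtract it. Any tubes already posted can give me only a ceiling on the 30-minute value, and those reactions will need doing again.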